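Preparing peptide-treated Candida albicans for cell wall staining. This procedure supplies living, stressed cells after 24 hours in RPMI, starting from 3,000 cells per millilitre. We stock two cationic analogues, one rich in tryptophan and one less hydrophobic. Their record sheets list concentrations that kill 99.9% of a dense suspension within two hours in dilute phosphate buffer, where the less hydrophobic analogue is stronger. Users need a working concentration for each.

Set the two doses independently. Multiplying both recorded values by ten to allow for salt could stop all growth with one peptide. A salt-tolerant analogue can inhibit dilute cultures at its buffer killing concentration, while a sensitive relative may need about thirty times its own.

1. Judge salt tolerance, because buffer potency does not reveal it. Hydrophobicity and several aromatic residues are clues. Retained killing in phosphate-buffered saline is better evidence, supported by helicity that rises with salt in circular dichroism.
2. Measure each IC90, the concentration that lowers metabolic activity by 90%, using XTT reduction over twofold dilutions from about 0.4 to 100 μM. Match the final medium, inoculum and duration, since fewer cells, longer exposure and an easier endpoint can cancel a modest salt penalty.
3. Start at one quarter to one half of each IC90. Adjust from the curve so that enough cells remain to stain. Accept a dose below the buffer killing concentration if the curve points there.
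4. If a pilot is impossible, try one quarter to one half of the buffer killing concentration for a likely tolerant peptide, and 8 to 15 times that concentration for a sensitive one. Record these as guesses, particularly when composition is unknown.
5. Incubate a dilution plate beside the main cultures to reveal a misplaced dose. Before staining, confirm that treated cells grew substantially, though less than controls, and that most exclude a membrane integrity dye. Otherwise you may be examining dead or unaffected cells.

Do not reuse these doses for dense cultures or biofilms, which can need much more, or for plasma, where activity may disappear. The supporting evidence covers very few peptides, and the link to structure is only a correlation, so let your own plate decide.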